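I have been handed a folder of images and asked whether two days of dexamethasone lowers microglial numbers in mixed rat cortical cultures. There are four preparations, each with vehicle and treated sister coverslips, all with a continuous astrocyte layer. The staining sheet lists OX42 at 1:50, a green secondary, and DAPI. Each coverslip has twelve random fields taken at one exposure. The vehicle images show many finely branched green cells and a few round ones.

My first thought is whether a cell's shape affects its chance of being counted. That can happen when mixed rat cultures are stained with isolectin IB4. Round, activated microglia shine, while ramified ones may be lost against the astrocytes. A drug that shifts cells between those forms could then seem to change their number.

But the green signal here comes from OX42, which recognizes CD11b and labels both forms. The fine branches in the vehicle images agree with that. No lectin is involved, so I have no reason to restain or apply a correction. An ordinary count will answer the question.

1. I will have the filenames coded so that I cannot tell which coverslips received the drug.
2. I will overlay the green and DAPI channels, using the same display settings throughout.
3. I will mark each nucleus enclosed by an OX42-positive cell body, whether round or branched. A process that merely crosses an astrocyte nucleus will not qualify, and I will separate touching cells by their nuclei.
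4. I will include nuclei touching the top or left border and exclude those touching the bottom or right, so that edge cells do not inflate the result.
5. I will add up the twelve counts from each coverslip and divide by their combined area to obtain cells per square millimeter.
6. After decoding, I will divide treated density by vehicle density within each preparation. I will report those four ratios with a summary and its uncertainty, since the preparations are my independent replicates.

If density is consistently lower with dexamethasone, I can take that at face value as fewer microglia on the coverslip. The count will not tell me whether they died, detached, or divided less often, but I was only asked about numbers. I can start on the existing images today.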